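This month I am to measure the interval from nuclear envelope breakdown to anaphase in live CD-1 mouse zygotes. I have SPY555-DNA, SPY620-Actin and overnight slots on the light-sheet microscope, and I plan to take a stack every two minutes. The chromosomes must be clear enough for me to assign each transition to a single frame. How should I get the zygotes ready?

Frequent stacks call for bright labeling, and staining intact could cost me signal. This mix is reported to label mouse zygotes much more intensely once the zona pellucida is off. I'll strip about 10 briefly in acid Tyrode's, rinse promptly in KSOM, and stain them alongside 10 intact siblings. Then I'll compare background-subtracted brightness at one stage with the same unsaturated settings, and follow division. If the stripped ones are clearly brighter and cleave as well and on schedule, I'll adopt removal and set exposures on them, since settings from intact zygotes might saturate.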